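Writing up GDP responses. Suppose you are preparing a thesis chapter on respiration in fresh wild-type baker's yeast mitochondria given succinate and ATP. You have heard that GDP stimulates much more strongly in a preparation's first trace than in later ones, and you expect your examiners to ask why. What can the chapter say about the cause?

1. State the pattern plainly, since it is consistent: roughly a doubling at first, then about a quarter's increase that can persist for hours.
2. Explain the stimulation firmly, since it is understood. Nucleoside diphosphate kinase turns GDP and ATP into GTP and ADP, and ADP drives phosphorylation.
3. Call the drop's cause unsettled. Possibilities include loss of kinase-bound ADP, or an early, partial loss of kinase activity or its coupling to ADP import. The plateau argues against steady decay.
4. Present first traces separately and compare treatments on a confirmed plateau, because pooling can mimic inhibition whatever the cause.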